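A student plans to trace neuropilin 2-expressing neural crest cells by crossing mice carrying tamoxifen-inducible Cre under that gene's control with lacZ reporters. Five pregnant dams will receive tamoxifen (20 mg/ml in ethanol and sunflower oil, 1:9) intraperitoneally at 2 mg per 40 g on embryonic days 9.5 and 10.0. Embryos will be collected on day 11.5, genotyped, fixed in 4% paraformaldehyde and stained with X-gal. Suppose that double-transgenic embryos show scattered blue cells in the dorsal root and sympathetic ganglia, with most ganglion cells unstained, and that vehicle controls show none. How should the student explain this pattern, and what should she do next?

Tamoxifen briefly lets Cre enter the nucleus, where it permanently activates lacZ in some of the cells expressing it. Their descendants inherit the label, while cells that escape recombination stay unstained.

Tamoxifen can also disturb pregnancy, but roughly 50 mg/kg twice is a usual mid-gestation regimen, and collection within two days precedes the late losses and delivery problems that mainly trouble such experiments. Losing an occasional embryo would reduce the sample without creating scattered labelling in the rest.

The student should therefore explain the pattern as ordinary mosaic labelling. Cells expressing the Nrp2 driver during the pulse contributed to both dorsal root and sympathetic ganglia, and the blank vehicle controls show that labelling depended on tamoxifen. Unstained cells may have escaped recombination, expressed Nrp2 at another time or never expressed it, so the blue fraction underestimates the lineage's contribution.

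She should next section the embryos, count labelled cells at matched axial levels across litters, and co-stain with neuronal and glial markers to identify what those cells have become.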